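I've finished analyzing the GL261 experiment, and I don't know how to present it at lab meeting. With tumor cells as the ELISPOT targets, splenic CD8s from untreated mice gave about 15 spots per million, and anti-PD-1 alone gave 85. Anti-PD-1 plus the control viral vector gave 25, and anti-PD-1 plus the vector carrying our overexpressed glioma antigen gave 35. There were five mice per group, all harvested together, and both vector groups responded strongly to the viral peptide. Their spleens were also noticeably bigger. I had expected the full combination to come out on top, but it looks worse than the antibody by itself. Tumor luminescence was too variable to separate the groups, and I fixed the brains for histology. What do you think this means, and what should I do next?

My leading interpretation is that the antiviral response diluted or outcompeted the tumor response induced by anti-PD-1. Both vector groups dropped similarly, which implicates the vector itself, and 35 versus 25 is no convincing evidence that the insert helped. Viral epitopes often dominate over a tolerated self antigen. If you harvested around 7 to 10 days after dosing, don't drop the antigen yet, because self antigen responses can be undetectable then and emerge over the following weeks.

Also, spots per million is a frequency. If those larger spleens held three times as many CD8s, the total tumor response would be about unchanged. Reactive cells could also have moved to the brain.

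I would proceed in this order:

1. Calculate total reactive cells per spleen from each mouse's frequency and CD8 count, if you recorded yields. Similar totals favor dilution, while lower totals suggest competition or redistribution.
2. Stain the brains for CD8 and measure tumor area, blinded and at several levels. More CD8s with smaller tumors would favor useful recruitment, while fewer with larger tumors would suggest interference. Staining alone won't distinguish antiviral from antitumor cells.
3. Test any frozen splenocytes against peptides from your antigen. If they respond, check antigen expression in the targets and pretreat them with interferon gamma, washing well, because GL261 has low baseline MHC I. If they don't, verify insert expression.
4. Repeat with absolute counts and tetramers or peptide restimulation in brain, cervical nodes and spleen, adding vector-only arms. A late rise is uncertain in GL261, so compare arms at about 10 and 30 days after the last dose, or as late as controls reliably survive. Assign harvest dates in advance and record deaths, since survivors tend to be stronger responders. For efficacy, use about ten mice per group, randomized on baseline luminescence and followed to humane endpoints.
5. If competition holds up, try priming with peptide or DNA before the vector boost, or starting anti-PD-1 before vaccination, though changing the order alone may not prevent interference.

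For lab meeting, title it "Adding vector lowers the splenic frequency of tumor-reactive CD8s during anti-PD-1 treatment," provided the mouse-level statistics support that. Show every mouse, with tumor and viral responses side by side, followed by spleen yields and the inconclusive luminescence. Include raw counts and background, since these frequencies may mean only a few spots per well. Finish with dilution, competition and trafficking as the three explanations you are testing, and note if the harvest was too early to judge the insert.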